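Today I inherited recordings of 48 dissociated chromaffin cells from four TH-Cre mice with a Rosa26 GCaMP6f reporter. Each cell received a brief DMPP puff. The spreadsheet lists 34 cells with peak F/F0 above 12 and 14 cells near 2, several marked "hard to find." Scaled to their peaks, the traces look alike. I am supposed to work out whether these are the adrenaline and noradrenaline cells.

A split like this can arise when TH-Cre leaves some cells with very little GCaMP, Rosa26 notwithstanding. Their autofluorescence, A, survives background subtraction and can swamp the resting indicator signal, G. For a true fold change R, I would measure 1 + (R − 1) × G/(G + A). That could make ratios roughly sevenfold smaller with unchanged shape, so "hard to find" is my best clue.

Before assigning cell types, I will recover the background-subtracted baselines, confirm that settings matched, and plot the peaks against them. I will also tabulate time to peak, half-width, noise and bleaching. If those 14 cells are dim with normal timing, I will label them as having low basal GCaMP fluorescence and summarize them separately, with no claim about calcium entry. Comparable baselines would send me back to physiology.

The autofluorescence account is only plausible so far, so I want GFP and tyrosine hydroxylase staining, plus reporter-negative cells to estimate A. For future cultures, I will suggest checking Sox10-Cre in several mice for more even labeling.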